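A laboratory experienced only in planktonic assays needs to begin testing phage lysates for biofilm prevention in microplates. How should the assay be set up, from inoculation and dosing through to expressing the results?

Add phage and bacteria together, then measure attached biomass with crystal violet. In flat-bottomed polystyrene 96-well plates, mix 100 µL of culture at 2 × 10^6 CFU/mL with 100 µL of filtered, titred lysate diluted in medium to MOIs of 0.001 to 10. Include untreated bacteria given 100 µL of plain medium, medium blanks, lysate alone and matching dilutions of heat-inactivated lysate confirmed plaque-free. Use six wells each, filling edge wells with water against evaporation.

Incubate statically for 24 hours, or 48 if a pilot shows weak attachment. Read OD600, rinse gently three times, stain with 225 µL of 0.1% crystal violet for 15 minutes, rinse and dry. Dissolve in 225 µL of 30% acetic acid and read at 590 nm.

Report blank-corrected absorbance as a percentage of the untreated wells, with mean and standard deviation across three independent experiments. Heated lysate can itself increase biofilm, so dividing by it can exaggerate prevention or hide stimulation. This varies between systems, so check yours by reporting it as a separate treatment. Show OD600 alongside, since less biofilm may simply reflect less growth.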